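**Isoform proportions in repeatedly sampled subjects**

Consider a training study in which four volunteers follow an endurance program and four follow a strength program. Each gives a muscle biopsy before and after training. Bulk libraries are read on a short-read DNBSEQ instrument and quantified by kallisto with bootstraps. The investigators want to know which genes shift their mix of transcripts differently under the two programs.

Match the input to the model. Ambiguous reads inflate variance, so import with catchKallisto and compute `catch$counts / catch$annotation$Overdispersion`. Filter, normalize, fit voomLmFit with volunteer as the block, and test the program-by-time interaction with diffSplice (limma 3.64 or later). Its transcript tests can be slightly liberal.

Division also helps edgeR and DEXSeq, barely helps DRIMSeq, and degrades satuRn's rankings. Give satuRn raw estimates, and expect few discoveries from groups this small.

Evidence comes from two-group simulations, and results across laboratories are mixed. Check that division returns ambiguous transcripts to the mean-variance trend.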